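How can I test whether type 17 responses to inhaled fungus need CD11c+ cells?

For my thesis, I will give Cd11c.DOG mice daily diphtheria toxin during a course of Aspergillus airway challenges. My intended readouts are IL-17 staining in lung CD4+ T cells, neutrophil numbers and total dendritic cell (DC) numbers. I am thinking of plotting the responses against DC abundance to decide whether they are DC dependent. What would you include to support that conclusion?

Change the DC measurement first. Your total won't fall, because CD64+ inflammatory DCs become more numerous while conventional DCs are depleted. T cell type 17 cytokines do fall, so your plot could wrongly suggest that DCs are irrelevant.

Within MHCII+CD11c+ cells, enumerate XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs, after removing macrophages with MerTK and Siglec-F. Compare their numbers and proportions with those in wild types receiving equal challenges and toxin. Use the T cell staining as your type 17 readout, since neutrophils increase with this treatment.

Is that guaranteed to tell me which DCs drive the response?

No. It does reveal the losses hidden in the total, but several populations change at once, including alveolar macrophages, so you cannot single one out. Fewer Mgl2+ cells also doesn't prove that they all died, as some might have switched markers.

If you see conventional subsets down and CD64+ DCs up, accept that the toxin acted. Report both, and attribute the cytokine reduction to CD11c-directed depletion as a whole.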